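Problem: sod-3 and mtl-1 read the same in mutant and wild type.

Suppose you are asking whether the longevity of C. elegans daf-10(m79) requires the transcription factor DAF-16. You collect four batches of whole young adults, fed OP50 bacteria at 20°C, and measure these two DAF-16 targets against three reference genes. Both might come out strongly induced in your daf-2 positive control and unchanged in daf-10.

Explanation: The control would show that your assay works. These transcripts stay flat in whole young adult daf-10(m79) worms at 20°C, even though the animals lose most of their added lifespan without DAF-16. More qPCR replicates cannot answer your question.

Action: Build a double mutant with the null allele daf-16(mu86). Run survival assays on it, both single mutants and wild type together. Express daf-10's benefit as a percentage over wild type, and the double's as a percentage over the null. If the benefit shrinks or vanishes, report partial or full dependence, respectively.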